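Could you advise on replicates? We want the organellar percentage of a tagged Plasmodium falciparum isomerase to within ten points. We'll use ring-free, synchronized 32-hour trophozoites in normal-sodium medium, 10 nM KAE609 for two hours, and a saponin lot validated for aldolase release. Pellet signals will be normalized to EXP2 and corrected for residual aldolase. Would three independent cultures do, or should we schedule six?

Contaminating rings, which keep their cytosol, are the common worry, but your cultures exclude them.

Before counting cultures, notice that a single mild treatment, checked against a reference, defines what your target can do. Anything with a higher threshold will under-respond every time, and averaging won't reveal it. The yeast membrane-linking complex CORVET, for example, looks inactive on vesicles suited to its relative HOPS because it needs much more of one lipid.

For you, the accommodating reference is aldolase. Any cytosolic isomerase that escapes less readily will be counted as organellar, and the aldolase correction won't remove it. Six cultures could give you tight error bars around an inflated percentage.

Start with three, and split each among vehicle, 100 nM and 1 µM KAE609 for two hours, using about ten million infected cells per aliquot. We don't know why, but a cytosolic enzyme can be only partly released at 100 nM and entirely released at 1 µM, with mitochondrial and apicoplast signals still present. Base your estimate on the isomerase/EXP2 ratio at 1 µM divided by that in vehicle. If retention falls between the two doses, add doses to find where it levels off, and use the scatter there to decide how many more cultures you need.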